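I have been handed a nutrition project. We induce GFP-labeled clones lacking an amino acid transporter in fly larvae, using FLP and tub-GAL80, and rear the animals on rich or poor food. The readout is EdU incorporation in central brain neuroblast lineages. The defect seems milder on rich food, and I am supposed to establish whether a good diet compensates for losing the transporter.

What catches my attention is that food differs between the groups. Richer food can increase how often neuroblasts heritably turn off tub-GAL80 with no recombination. Those lineages glow but retain a good transporter allele. If there are more of them on rich food, average EdU labeling could rise without any mutant cell recovering.

So I need each lineage's genotype before comparing diets. I will put a GAL4-independent marker on the GAL80 arm, distal to the FRT, and score its loss with EdU hidden. Only marker-negative clones will enter the comparison, however normal their labeling, and I will report exclusions for each diet.

One shared background control will not do. Each food needs its own unshocked siblings, matched for stage and temperature. Counting empty lobes too, I will divide neuroblast clones per lobe in those siblings by clones per lobe in induced larvae to estimate each diet's false fraction. Shocked larvae without FLP would help separate silencing from leaky recombination.

I will believe in dietary compensation if it holds among the verified mutants.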